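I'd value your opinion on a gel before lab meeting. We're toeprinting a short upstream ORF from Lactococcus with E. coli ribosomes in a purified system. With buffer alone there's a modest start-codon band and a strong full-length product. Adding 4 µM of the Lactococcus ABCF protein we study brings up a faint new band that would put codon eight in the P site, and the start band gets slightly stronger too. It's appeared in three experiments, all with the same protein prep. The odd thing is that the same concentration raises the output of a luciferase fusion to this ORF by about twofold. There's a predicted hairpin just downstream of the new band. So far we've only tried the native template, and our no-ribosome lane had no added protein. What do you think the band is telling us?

My best bet is a site your ABCF rescues. Toeprints only show ribosomes that stay on the mRNA, so a factor preventing drop-off could raise both the band and luciferase output. That's uncertain beyond EttA, and increased traffic into a hairpin pause also fits, given the stronger start band. Nor have you excluded the protein or a contaminating nuclease producing a reverse transcriptase stop.

Run protein without ribosomes first, alongside complete reactions with and without thiostrepton to block elongation. A genuine pause should need both ribosomes and elongation. Also phenol-extract a reaction before primer extension, since a band that survives suggests cleavage and calls for a cleaner prep.

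If it's ribosomal, change any Asp or Glu near codon eight to Asn or Gln. Run both templates with buffer, a fresh prep and an ATPase-dead EQ2 mutant, which can trap unstable ribosomes (and some at initiation). Rescue predicts a stronger internal band with EQ2, lost on neutralisation along with the luciferase boost. Separately, disrupt the hairpin synonymously.

For lab meeting, call it a candidate rescue site and show both bands as fractions of total lane signal.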